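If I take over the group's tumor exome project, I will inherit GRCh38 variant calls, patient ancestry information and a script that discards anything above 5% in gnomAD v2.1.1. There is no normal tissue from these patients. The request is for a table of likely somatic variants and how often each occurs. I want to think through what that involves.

A rushed table could present common inherited alleles as the cohort's most frequent cancer mutations. With GRCh38 calls, an older gnomAD annotation can lack even very common alleles, and the script would let them through in every carrier. Any database can omit an allele through missing coverage, a missed call or a different representation, so I cannot equate no entry with low frequency.

My first and most important change is to normalize the variants and annotate against a current release built on GRCh38, at least v4.0. Missing and zero must remain different values.

Second, I'll consult gnomAD exomes and genomes, ExAC, 1000 Genomes and a suitable local panel. An ancestry-matched frequency over 5% in any one of them takes a variant off the working list.

Third, the script must stop discarding rows. It should write the reason for exclusion and make an exception for known somatic hotspots. I can't assume that everything excluded is germline.

Fourth, I'll investigate whatever still recurs heavily and run the finalists past another local panel, using 5% again.

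Fifth, I'll obtain comparable normals and put them through the identical pipeline to see what they share with the tumors. A candidate also earns a warning if a majority of its carriers have allele fractions between 40% and 60%. Only matched normals could confirm that it is inherited.

This is a reasonable default, although better overall accuracy hasn't been demonstrated and the direct evidence of omission rests on one insertion. To check any conclusion the group already holds, I'll annotate the same calls with both releases. New exclusions that are flagged for quality, thinly genotyped or frequent only in exomes will be examined as possible artifacts. Where they pass quality filters and are frequent in genomes or local normals, I'll redo the analysis without them.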